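A hasty reader would take a negative PCR on cat faeces to mean that the cat has no parasites. Yet inhibitors can survive automated extraction and conceal parasite DNA. A solvent wash before extraction reduces them, and added control DNA shows whether they remain.

It is equally tempting to rescue a rapid Nanopore library by adding more DNA extract. That also adds elution buffer, which with one kit reportedly impairs the reaction, perhaps because it contains azide. A small volume topped up with water can work better.

Both mistakes come from counting the target while forgetting that its companions can obstruct detection.

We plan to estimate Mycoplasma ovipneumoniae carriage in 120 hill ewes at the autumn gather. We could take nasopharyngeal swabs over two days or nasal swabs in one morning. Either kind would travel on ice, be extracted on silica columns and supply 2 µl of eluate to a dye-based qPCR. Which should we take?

The choice determines what enters the reaction besides bacterial DNA. Nasal swabs, like faeces, are rich in unwanted material, and their extracts can hold about five times as much total DNA as nasopharyngeal ones. That DNA is a plausible but unproven inhibitor. Carriage would be underestimated, and adding more extract could make matters worse.

Diluting nasal extracts 1:10 can multiply the positives severalfold. Unlike the sequencing case, however, using less is only a partial cure, because most carriers can still be missed. The nasopharynx offers more target as well as less inhibition.

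1. Allow the two days and sample the nasopharynx.
2. Test all extracts neat and at 1:10, including neat negatives.
3. Count amplification with the correct melt peak in either well.
4. If a ewe can only be swabbed nasally, use both wells and record a negative as "no shedding detected".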